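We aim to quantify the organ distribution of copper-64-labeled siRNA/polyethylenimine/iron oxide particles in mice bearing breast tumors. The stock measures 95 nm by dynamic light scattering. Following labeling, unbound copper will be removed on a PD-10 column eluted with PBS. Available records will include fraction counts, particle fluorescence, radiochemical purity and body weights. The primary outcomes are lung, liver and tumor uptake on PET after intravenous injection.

Organ counts reflect whatever leaves the column, and desalting these complexes into PBS can create micron-scale aggregates that may lodge in the lungs, even at high radiochemical purity. We will therefore pass the pool through a sterile 0.22 µm PVDF filter, allowing for roughly 80% recovery, and then measure its concentration and activity. Injection volume will equal dose per kilogram × body mass ÷ filtrate concentration. A nonradioactive rehearsal must show one size population with polydispersity below about 0.3. The benefit to biodistribution is inferred from improved size.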